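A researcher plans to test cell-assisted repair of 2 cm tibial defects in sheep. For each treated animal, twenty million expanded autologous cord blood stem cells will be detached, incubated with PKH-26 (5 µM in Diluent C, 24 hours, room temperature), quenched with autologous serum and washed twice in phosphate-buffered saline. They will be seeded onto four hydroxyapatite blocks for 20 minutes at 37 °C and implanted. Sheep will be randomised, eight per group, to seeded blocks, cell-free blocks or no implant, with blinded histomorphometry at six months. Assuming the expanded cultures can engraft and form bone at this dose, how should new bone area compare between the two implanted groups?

Seeded blocks can outperform cell-free ones through engraftment only if the cells are alive when implanted, which makes the labelling step decisive. PKH-26 at 5 µM is usually well tolerated when staining lasts roughly two to five minutes. Here it lasts 24 hours, about three hundred times longer or more. Diluent C is an iso-osmotic vehicle without physiological salts or buffer, and a day suspended in it at room temperature, with dye loading the membranes, should kill most or nearly all of the cells. Serum quenching and washing cannot reverse that damage.

The blocks will therefore carry mainly dead cells and debris. Both implanted groups will still gain bone by host ingrowth along the hydroxyapatite, and any fluorescence could come from dye taken up by host macrophages. The researcher should shorten staining to a few minutes and confirm viability before seeding.

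As written, new bone area should be about the same in the two implanted groups, even though healthy cells from these cultures could have improved repair.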